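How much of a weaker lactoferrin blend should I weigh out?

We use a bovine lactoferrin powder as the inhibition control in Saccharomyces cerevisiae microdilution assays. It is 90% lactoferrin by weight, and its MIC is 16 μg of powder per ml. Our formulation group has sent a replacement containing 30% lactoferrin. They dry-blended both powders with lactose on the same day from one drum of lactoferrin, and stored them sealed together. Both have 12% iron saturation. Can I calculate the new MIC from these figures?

Yes. Expect about 48 μg of powder per ml.

This calculation becomes unreliable when the lactoferrin comes from different sources or lots. Largely intact protein can be roughly 16-fold weaker against yeasts than fragment-rich dairy material of similar iron-binding capacity, probably because some fragments are much more active than their parent. Such a comparison calls for fragment profiles and separate tests of source and iron status.

Your powders, however, came from one drum and were blended dry and stored alike. They contain the same proportion of fragments per milligram of lactoferrin, so ordinary scaling applies.

1. Multiply the lactoferrin fraction by the fraction of empty iron sites. The old powder gives 0.90 × 0.88 = 0.792, and the new one gives 0.30 × 0.88 = 0.264.
2. Multiply the old MIC by the ratio of these values. The prediction is 16 × 0.792 / 0.264 = 48 μg/ml.
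3. Make matched stocks by dissolving the old powder at 2.56 mg/ml and the new one at 7.68 mg/ml. Both contain about 2.3 mg of lactoferrin per ml.
4. Prepare twofold dilutions giving final powder concentrations of 256 down to 2 μg/ml for the old blend and 768 down to 6 μg/ml for the new one.
5. Include growth and sterility controls, plus lactose alone at about 540 μg/ml to cover the most carrier any well receives.
6. Run both series together with your normal medium, inoculum, incubation time and endpoint.
7. Compare the last inhibited wells. They should occupy the same position in each series, although a shift of one well is within normal assay variation.

Once that plate agrees, weigh out three times as much of the replacement for routine work. Recording MICs as lactoferrin concentration will keep your old and new control records comparable.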